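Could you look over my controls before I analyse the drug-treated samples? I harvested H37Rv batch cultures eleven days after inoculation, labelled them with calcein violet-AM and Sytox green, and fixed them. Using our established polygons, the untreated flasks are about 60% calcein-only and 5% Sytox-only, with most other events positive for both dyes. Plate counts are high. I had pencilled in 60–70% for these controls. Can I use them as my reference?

Yes, you can. A figure like yours is a warning when it comes from exponentially growing cells, which should be around 90–95% calcein-only. People sometimes excuse that shortfall as poor loading or fixation damage when their Sytox boundary is actually slicing through the live cluster.

Your flasks were eleven days old, however. Roughly 60% is expected by then, because ageing cells move into the double-positive region while the Sytox-only fraction stays small and colony counts hold up. Your estimate suits these cultures, so proceed with the ordinary comparison.

1. Keep your staining, fixation and polygons as they are, since nothing here suggests a fault.
2. Compare each treated flask with untreated flasks harvested on the same day, so that ageing is not credited to the drug.
3. Report all four gate percentages, keeping double-positive cells separate from dead ones.
4. Use plate counts for any claim about killing, because drug-exposed cells can hold calcein even when they cannot regrow.

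Label the reference as a day-eleven value and use it for that harvest only.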